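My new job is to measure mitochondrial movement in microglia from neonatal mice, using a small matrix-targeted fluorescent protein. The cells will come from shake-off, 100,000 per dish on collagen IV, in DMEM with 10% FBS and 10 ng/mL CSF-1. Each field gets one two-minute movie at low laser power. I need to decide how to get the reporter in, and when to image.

Phototoxicity is the obvious worry with mitochondria, but one brief, gentle exposure per field makes it a minor one.

What bothers me more is that I'm ready to exclude methods on the name of the cell alone. Delivery depends on the specific vehicle and on how the cells are kept, so a blanket verdict can rule out something that works. My reflex says that microglia need mRNA, or an evolved capsid and five to seven days. With neonatal cells in serum, following it could mean extra expense and three times the necessary wait.

The relevant fact, which I couldn't have deduced, is that catalogue AAV-DJ can transduce these cultures within two days, weakly but evenly, leaving inflammatory markers apparently unchanged. Other labs' results are inconsistent, so I need to see it myself.

I'll order it single-stranded with CBh. At 10^12 genomes/mL, 5 µL per dish gives 5 × 10^4 genomes per cell, and I'll also try a third and triple that. I'll run Nos2, Ptgs2 and Il1b qPCR on untreated, virus-only and LPS dishes. Dosing the day after plating lets me count labelled cells on day three and pick the lowest dose with trackable mitochondria.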